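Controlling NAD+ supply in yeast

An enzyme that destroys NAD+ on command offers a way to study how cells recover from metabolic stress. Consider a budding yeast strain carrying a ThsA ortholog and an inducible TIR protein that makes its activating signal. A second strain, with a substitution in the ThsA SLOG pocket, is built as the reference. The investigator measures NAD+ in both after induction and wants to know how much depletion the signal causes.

First compare mutant and wild-type ThsA in yeast lacking the producer, at similar protein levels, beside a catalytically dead enzyme. Lower NAD+ with the mutant than with wild type indicates autoactivity and disqualifies it as a reference. The SLOG domain appears to act as a brake as well as a sensor, so damaging its pocket can switch the enzyme on. Evidence for this is limited to one ThsA in one plant, which is why each ortholog and host needs its own test. Measure the signal's contribution using wild-type enzyme with active versus catalytically dead producer.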